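How much have you learned when something comes out the right size?

Plant geneticists test for an uninterrupted gene by amplifying it with PCR. In a polyploid, once both true copies carry an insertion, the primers may amplify a related locus of equal length. The band looks normal, and a plant with two insertions is scored as having one.

Structural biologists count subunits by when a protein leaves a sizing column. But shape and dissociation affect that too, so six subunits can emerge where four should, apparently confirming a crystal structure. Both measurements give one reading for two different things, and the familiar answer wins.

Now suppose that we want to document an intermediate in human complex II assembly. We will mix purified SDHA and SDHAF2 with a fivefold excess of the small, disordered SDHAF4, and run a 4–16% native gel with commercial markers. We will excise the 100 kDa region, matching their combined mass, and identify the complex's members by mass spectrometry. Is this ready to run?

Notice that size alone chooses the slice. Everything with that mobility comes along, bound or unbound, and the spectrometer will list it all. Like the related plant locus, an SDHAF4 self-oligomer can supply a convincing signal from the wrong source. Like the hexamer, the true complex can turn up away from its mass, although here it reads high, near 150 kDa, probably because SDHAF4 is disordered. We could announce three partners while leaving their complex in the discarded gel.

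So we need more lanes, especially as other laboratories report lower positions. Run dilutions of each component alone on native and SDS gels, looking for a ladder that collapses to one band. Reconstitute each candidate complex, verify its composition, keep it at 4 °C, and run it alongside. Membrane proteins would also need matching detergent and lipid. If the ternary standard runs near 150 kDa, cut there, and treat the 100 kDa material as probably SDHA–SDHAF2 beside independent SDHAF4 oligomers.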